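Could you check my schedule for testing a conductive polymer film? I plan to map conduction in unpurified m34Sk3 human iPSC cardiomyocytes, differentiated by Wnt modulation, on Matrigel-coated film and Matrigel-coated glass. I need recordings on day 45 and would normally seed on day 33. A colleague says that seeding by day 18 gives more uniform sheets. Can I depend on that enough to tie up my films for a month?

Yes, commit the films. Seeded on day 33, these cultures form mostly isolated clusters, with slow conduction and disordered waves or missed beats. Twelve days of recovery will not put that right, and you could mistake the defects for a property of the polymer.

Replating by day 18 gives uniformly conducting sheets with your line and differentiation method. Whether the film supports them as well as glass does is for your experiment to find out.

Once the wells beat in a coordinated way, around day 15, treat them with TrypLE for 5 minutes at 37°C. Seed both surfaces that day, at the same viable density, in RPMI/B27 plus 10 µM Y-27632. Leave several wells undissociated to show how cells of that age normally conduct. Do not lift the sheets again.

At recording, pace at 60 and 100 beats per minute, and confirm that the glass controls carry intact wavefronts and follow every stimulus before you interpret the film. Have both surfaces ready for day 15, and book the mapping rig for day 45.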